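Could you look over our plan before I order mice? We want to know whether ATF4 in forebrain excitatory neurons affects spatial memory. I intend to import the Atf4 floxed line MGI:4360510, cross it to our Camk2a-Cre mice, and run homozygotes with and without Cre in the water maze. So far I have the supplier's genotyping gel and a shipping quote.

Every maze score will come from a mouse carrying the insertion in all its cells, so any harm it does affects both groups. This allele reportedly behaves as a null without Cre, since its cassette breaks the first splice donor. The evidence is from just one colony, so request DNA and cells before importing. Sequence the insertion junctions, and compare ATF4 protein in thapsigargin-treated cells from Cre-negative homozygotes and wild-type littermates. A band in wild types alone means your controls would already be knockouts. In that case, order a different, validated allele.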